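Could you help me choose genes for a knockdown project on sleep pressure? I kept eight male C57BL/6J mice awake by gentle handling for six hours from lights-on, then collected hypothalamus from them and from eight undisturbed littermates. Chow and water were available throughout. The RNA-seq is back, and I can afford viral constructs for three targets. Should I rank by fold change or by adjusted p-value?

Either ranking could select hunger genes. Mice on this schedule can lose about 5% of their weight beside a full hopper, and the hypothalamus senses energy deficits. Results are mixed across laboratories, with intake anywhere from flat to more than doubled, so check your setup before ordering constructs.

Repeat the procedure, measuring spillage-corrected intake. Compare each mouse's final weight with its own mean at that hour on two baseline days.

If weight falls, pair-feeding is insufficient, because equal meals can leave unequal deficits. Alongside your two groups, run mice that are fasted but free to sleep. Adjust their restriction to match the loss, record their sleep, and collect everyone at the same circadian time without refeeding. Consider also supplementing deprived mice to prevent the loss, with diet-matched sleepers. Weight matching and supplementation still need validation.

If intake rises, match it or remove food from both groups. Keep weighing, since extra eating does not exclude a deficit.

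Choose genes that distinguish deprived mice from both fed and fasted sleepers, ideally even with supplementation. Measure corticosterone too, as handling stress remains uncontrolled.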